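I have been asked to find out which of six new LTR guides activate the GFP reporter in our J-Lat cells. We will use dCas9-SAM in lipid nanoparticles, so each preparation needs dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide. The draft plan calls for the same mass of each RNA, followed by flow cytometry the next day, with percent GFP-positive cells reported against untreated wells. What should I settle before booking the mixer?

The draft could pass a dead guide. In J-Lat cells, too much MPH can switch on the LTR reporter with no targeting guide present. The size of that effect isn't established, so I have no standard figure to subtract, and untreated wells can't supply one because they contain no MPH.

Two changes matter most. First, I'll make these new mixes at a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. With 10 µg of guide, that comes to 8 µg of dCas9-VP64 mRNA and 62.5 ng of MPH mRNA. The draft would have used 160 times that much MPH. The small amount is enough for guide-specific CD25 activation in Jurkat cells, with little or no background.

Second, I'll make a seventh preparation with a scrambled guide that still has its MS2 loops. It gets the same lipids, ratio and dose as the other six. I'll keep the untreated wells and read everything together with one GFP gate. Scrambled minus untreated will tell me what the mix does without targeting. Each candidate minus scrambled will be the score I report.

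If the scrambled wells turn greener than the untreated ones, MPH is the first thing I'll lower. Diluting the finished particles would cut all three RNAs together and leave the ratio where it was. Instead I can package each RNA separately, hold dCas9-VP64 and guide constant, and dilute only the MPH particles, running my best candidate and the scrambled guide at every step. I'll pick a ratio that retains targeted activation with little background, co-encapsulate the RNAs at that ratio, and titrate the total dose. Should background survive that, I'll look at the RNA dose, the particles and the scrambled sequence itself.

I'll book the mixer for seven preparations and call a guide active only if it clearly beats the scrambled one.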